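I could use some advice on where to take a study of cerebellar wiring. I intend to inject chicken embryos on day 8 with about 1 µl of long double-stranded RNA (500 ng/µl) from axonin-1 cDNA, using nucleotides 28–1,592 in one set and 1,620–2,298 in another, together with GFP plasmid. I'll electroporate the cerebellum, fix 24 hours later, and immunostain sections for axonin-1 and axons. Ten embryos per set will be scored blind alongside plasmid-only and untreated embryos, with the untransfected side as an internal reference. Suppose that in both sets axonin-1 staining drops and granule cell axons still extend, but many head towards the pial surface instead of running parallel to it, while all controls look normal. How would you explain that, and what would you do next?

It helps to trace the RNA from the needle to the phenotype. Some leaks away, and some enters cells on the electroporated side, largely alongside the GFP plasmid. There it is diced into roughly 21-nucleotide pieces, which could also silence related adhesion molecules, such as other contactins. However, your fragments don't overlap, so they produce different pools. Both would have to suppress the same relative, or different genes with the same phenotype, while also lowering axonin-1. Protein similarity seldom means long runs of identical nucleotides, and each piece is a small part of its pool, so that is unlikely. A sequence search will check it cheaply.

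Both pools could share a general response to double-stranded RNA, which plasmid alone wouldn't reveal. But I'd expect that to produce sick cells or stunted axons, whereas yours grow and take a particular wrong course. Further downstream, protein made before silencing persists, and untransfected cells keep making it. That would weaken the phenotype, and your staining shows that enough protein has gone within the day.

I'd conclude that granule cell axons need axonin-1 to orient parallel to the pial surface, while extension continues at the reduced level you achieve. The likeliest explanation is that growth cones lose a contact signal from neighbouring fibers or surrounding cells that normally holds them in that plane. Their heading towards the pia doesn't by itself show that it attracts them.

Next, I'd ask whether axonin-1 acts on the growing axon or as its substrate, using sparse, labelled knockdown and comparing affected axons with their normal neighbours. Include rescue with a recoded, silencing-resistant axonin-1 and an unrelated RNA control. Then test candidate partners such as NgCAM and NrCAM for the same defect, and examine embryos around day 12 to see whether the misrouting persists.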